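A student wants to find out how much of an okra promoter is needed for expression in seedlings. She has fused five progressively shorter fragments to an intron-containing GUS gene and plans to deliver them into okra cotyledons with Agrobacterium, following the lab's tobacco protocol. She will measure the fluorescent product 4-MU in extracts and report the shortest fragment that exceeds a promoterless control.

The usual approach borrows tobacco's GV3101, but poor delivery can make a working fragment look dead. To see why, write the reading, in 4-MU per minute per milligram of protein, as roughly

Y = B + D × P,

where B is background, D is delivery efficiency and P is promoter activity. Subtracting the promoterless control leaves D × P. With one strain throughout, D cancels in ratios between fragments, but those ratios are useful only when D × P exceeds the noise. Weak fragments therefore need a large D.

In upland cotton cotyledons, that favors LBA4404, with roughly ten times the signal of GV3101 and four times that of EHA105.

However, infection can also change P. LBA4404 and Silwet L-77 both increase wound-responsive transcription, so EHA105 with 0.01% Tween 20 is cotton's compromise for stress questions.

Finally, D depends on the host. The cotton ratios rest on thin evidence, and okra could reverse them. She should test all three strains for GUS activity and wound-marker induction, then use one for every fragment.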